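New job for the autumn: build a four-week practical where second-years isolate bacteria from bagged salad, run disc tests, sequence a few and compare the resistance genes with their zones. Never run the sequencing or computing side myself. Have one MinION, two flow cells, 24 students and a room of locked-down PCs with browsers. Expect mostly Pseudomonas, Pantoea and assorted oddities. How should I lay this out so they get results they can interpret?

I'd have twelve pairs contribute one isolate each, sequence on one flow cell and analyse in Galaxy, which only needs a browser. Use the other cell for a summer rehearsal, giving you backup data.

1. In week one, plate salad washes on MacConkey at 28°C, then have staff purify colonies. Agree containment beforehand, normally level 2 for unknowns.
2. In week two, do oxidase and disc tests, using Mueller-Hinton, a 0.5 McFarland inoculum and E. coli ATCC 25922 as the control. Try ampicillin, ceftazidime, ciprofloxacin, gentamicin and tetracycline. Extract DNA from the same culture and quantify by Qubit.
3. In week three, use the rapid barcoding kit and aim for 40-fold coverage, about 3 Gb altogether. You'll need a separate computer running MinKNOW, ideally with a supported GPU.
4. In week four, students identify their genomes with PubMLST's species tool, run AMRFinderPlus and compare hits with zones. Assemble with Flye beforehand, as queues can swallow the session.

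Expect mostly intrinsic resistance and few acquired genes. Pseudomonas will often grow up to the ampicillin disc without a convincing database hit, so make explaining mismatches the assignment. Many isolates lack applicable breakpoints, so compare diameters, and supply a published resistant E. coli genome with its susceptibility results as one clear match.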